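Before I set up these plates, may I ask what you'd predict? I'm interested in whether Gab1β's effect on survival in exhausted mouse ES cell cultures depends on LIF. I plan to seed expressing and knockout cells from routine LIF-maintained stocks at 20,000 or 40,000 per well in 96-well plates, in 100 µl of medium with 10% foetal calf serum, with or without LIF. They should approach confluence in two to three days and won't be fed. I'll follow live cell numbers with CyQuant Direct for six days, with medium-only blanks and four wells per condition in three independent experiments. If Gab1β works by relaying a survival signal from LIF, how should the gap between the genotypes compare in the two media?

I'll first check what runs out. Assuming high-glucose medium, 100 µl holds about 2.5 µmol of glucose. Roughly 200,000 confluent cells could use around 1 µmol a day, acidifying the medium as they do so. I therefore expect exhaustion around days three to four, earlier at the higher seeding density, leaving time to see survival differences.

Could the LIF contrast disappear before then? A typical 10 ng/ml supplies about 30 billion molecules per well. If each cell clears a few hundred an hour, a confluent well uses roughly one to two billion a day, so added LIF should last. In the other arm, washing removes nearly all carryover, and existing signalling fades within hours. The cells make some LIF themselves, but it would have to approach a saturating dose to erase the contrast. Since ES cells in serum normally need added LIF, I expect at most a small residual effect.

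I also wonder whether differentiation after withdrawal could masquerade as loss of a survival signal. It will begin within two or three days, before exhaustion, and may change growth and viability. However, both genotypes undergo withdrawal, and I am comparing their gap within each medium. Shared death would hide that gap mainly if both fell to blank levels, which is unlikely throughout the time course in serum. Differentiation could also lower Gab1β expression, so it does limit how directly I could link the protein to the receptor.

If Gab1β relays a LIF survival signal, I predict similar initial growth, followed by a clear gap with LIF over roughly days three to six, as knockout numbers fall sooner or faster. Without LIF, the genotypes should track much more closely. I'd compare each curve relative to its own peak. That pattern would support LIF dependence, while proving a direct relay would need an acute signalling test.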